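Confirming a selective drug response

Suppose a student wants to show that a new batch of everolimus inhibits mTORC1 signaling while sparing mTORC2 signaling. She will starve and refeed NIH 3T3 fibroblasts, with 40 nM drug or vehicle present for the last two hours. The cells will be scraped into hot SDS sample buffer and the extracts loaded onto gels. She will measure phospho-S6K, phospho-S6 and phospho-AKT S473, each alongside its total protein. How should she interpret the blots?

The standard interpretation applies. A short everolimus treatment suppresses phosphorylation of S6K and S6 and spares AKT S473.

The assumption that everolimus leaves mTORC2 alone causes trouble when mTOR is immunoprecipitated from digitonin lysates of such cells. There, less Rictor comes down after treatment, so it cannot serve as a constant reference. This student, however, is loading denatured whole-cell extracts. None of her measurements depends on recovering an intact complex, and phosphorylation is the appropriate readout for her question.

She should divide each phospho-signal by the corresponding total protein, then divide the ratio for treated cells by the ratio for refed vehicle cells. A starved sample shows whether refeeding stimulated the pathway. With an active batch, the S6K and S6 values will be well below 1, while the AKT value will show no comparable fall.

On seeing that pattern, she should conclude that the batch inhibits mTORC1 output while sparing mTORC2 signaling to AKT, and put it into use.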